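Dear colleague,

A cell biologist would naturally assume that mutating a lipid-binding pocket tests lipid binding. Yet the standard double mutant of the scaffold TKS5 also loses its association with a membrane protein. That second loss largely explains its failure to reach endosomes, so a modest role for lipids looks absolute.

Something similar happens with TDP43. Stripping the aromatic residues from its disordered segments prevents droplets and harms splicing, but two tryptophans among them help splicing in some separate, unknown way. Replace only the phenylalanines, and splicing mostly survives without droplets. Both experiments break two things and blame one.

This brings me to your project.

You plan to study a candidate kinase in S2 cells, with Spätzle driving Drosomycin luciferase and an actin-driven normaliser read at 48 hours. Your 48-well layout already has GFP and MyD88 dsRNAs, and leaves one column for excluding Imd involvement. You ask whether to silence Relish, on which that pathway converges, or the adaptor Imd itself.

That column is informative only if its target does nothing else for your readout, since any other loss will be counted under the same heading. Relish knockdown resembles the broad mutants, and Toll output is the bystander. A dark column would suggest Imd signalling, and you might put your kinase in the wrong pathway. The narrower alteration in your case means a different gene, since RNAi depletes the whole protein.

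Choose Imd. Spätzle-induced Drosomycin reporter activity in S2 cells can depend on both Relish and Dorsal while surviving upstream Imd knockdowns, which disqualifies Relish as a negative control. Other groups' results are inconsistent, so compare the two knockdowns on a preliminary plate. Expect MyD88 dsRNA to remove induction and Imd dsRNA to spare it. Before trusting that negative result, make sure that the same Imd dsRNA suppresses an Attacin A reporter after four hours with heat-killed E. coli.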